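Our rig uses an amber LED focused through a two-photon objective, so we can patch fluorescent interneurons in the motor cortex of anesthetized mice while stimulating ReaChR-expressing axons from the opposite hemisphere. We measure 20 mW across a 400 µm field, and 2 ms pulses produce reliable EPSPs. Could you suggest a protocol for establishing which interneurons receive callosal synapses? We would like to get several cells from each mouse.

Most people would reach for the slice mixture of about 1 µM tetrodotoxin (TTX) plus 4-AP. On an intact brain, so little TTX might leave deep circuits active, and 4-AP is a convulsant you should not need. With illumination as bright as yours, ReaChR terminals, like ChR2 terminals, keep releasing in TTX alone, whereas polysynaptic transmission stops.

For the last cell in each mouse, measure EPSP onset and then cover the surface with 1 mM TTX. When depolarizing current can no longer fire the cell, repeat the pulses. Score persistence as a callosal connection and loss as no detectable direct input. Occasionally follow with 20 mM NBQX and 30 mM AP5 to show that the response is synaptic, and inspect the recorded hemisphere for ReaChR-positive somata.

Roughly 15 such cells should give you a pre-drug latency boundary, likely around 5 ms, for classifying all the others at the same LED setting. Do not assume that figure holds for your interneurons. Check that the groups separate, and keep testing with TTX if they do not.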